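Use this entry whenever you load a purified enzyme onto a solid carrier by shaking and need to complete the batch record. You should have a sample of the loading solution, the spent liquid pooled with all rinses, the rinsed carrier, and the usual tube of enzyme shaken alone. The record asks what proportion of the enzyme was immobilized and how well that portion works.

1. Measure total protein and total activity in the loading solution (P₀, A₀) and the pooled liquid (P₁, A₁). Protein is mandatory because shaking with carrier can inactivate dissolved enzyme, even if the tube shaken alone loses nothing.
2. Blank the protein assay with carrier-shaken buffer and inspect for precipitate. Leached material can distort readings, and precipitated enzyme would be scored as immobilized.
3. Compare A₁/P₁ with A₀/P₀. Binding leaves this ratio unchanged, so a decline exceeding replicate error signals inactivation.
4. Record yield as (P₀ − P₁)/P₀. Mark (A₀ − A₁)/A₀ as apparent, since it can be around twofold too high. That factor rests on limited evidence, so compare the two for your batch.
5. Assay the carrier under the same conditions (A_obs) and record effectiveness as A_obs/[(P₀ − P₁) × A₀/P₀]. Dividing by A₀ − A₁ would blame the bound enzyme for losses that happened in the liquid.
6. Do not apply these formulas to crude extracts, where selective binding can properly put activity yield above protein yield.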